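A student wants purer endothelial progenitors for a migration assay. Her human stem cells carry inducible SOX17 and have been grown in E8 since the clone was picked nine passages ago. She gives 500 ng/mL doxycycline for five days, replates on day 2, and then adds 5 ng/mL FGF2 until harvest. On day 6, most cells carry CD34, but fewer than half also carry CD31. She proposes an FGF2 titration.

Final purity reflects the cells' starting condition, SOX17 induction and the FGF2 signal. The starting condition becomes suspect when cells come from albumin-containing medium such as mTeSR1, which may limit conversion. Hers have had nine passages in E8, so that cause is absent. Her induction and replating are also adequate, which leaves FGF2. SOX17 can produce CD34 with little CD31, and FGF2 keeps improving conversion up to about 25 ng/mL. Her titration is therefore right. She should compare 5, 25 and 50 ng/mL from day 2 and score CD31+CD34+ cells on the same day.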